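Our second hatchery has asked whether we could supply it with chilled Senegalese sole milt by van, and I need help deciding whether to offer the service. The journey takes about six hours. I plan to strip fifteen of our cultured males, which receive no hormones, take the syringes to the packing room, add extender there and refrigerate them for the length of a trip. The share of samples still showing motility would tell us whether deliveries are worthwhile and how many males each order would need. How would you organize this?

Draw the milt directly into extender at the tank, both for this trial and for any deliveries. In cultured sole, milt collected dry and diluted a few minutes later starts with lower motility, and fewer samples have any motile sperm left after six hours of refrigeration. That share is the very number your decision rests on, so diluting in the packing room would make the service look less feasible than it is.

Before starting, put 200 µl of modified Leibovitz medium in a 1 ml syringe for each male. Have spare males available, as some will give too little usable milt. Anaesthetize each fish with 60 mg/l MS-222, gently massage the testes, and press along the sperm ducts towards the pore. Take 50 µl of milt straight into the medium, making one part to four, and put the syringe over ice. Urine is nearly unavoidable, so collect it with the milt and let the motility check sort the samples.

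Screen each one promptly by activating 1 µl with 19 µl of seawater. Expect about a third of the sperm to swim in samples that show any movement. Reject those with little or none, but keep those males in your tally. Hold the accepted samples at 4°C and repeat the reading at six hours. Expect a decline, because motility falls within that time even in milt collected this way.

Divide the number of samples still usable at six hours by the number of males stripped. Then divide the samples wanted per order by that fraction. If half were usable and an order called for four, you would strip at least eight males.

The advantage is in motility and storage life, and any gain in fertilization is untested, so describe the product by its motility on arrival. Run the trial with filled syringes, and offer only orders that your broodstock can cover at the six-hour yield.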